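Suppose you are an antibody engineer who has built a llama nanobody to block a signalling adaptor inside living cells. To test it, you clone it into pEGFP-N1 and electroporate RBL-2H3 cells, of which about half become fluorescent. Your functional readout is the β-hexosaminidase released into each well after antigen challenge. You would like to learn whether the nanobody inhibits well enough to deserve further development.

Most people would assay the culture as it stands, but then even perfect inhibition only halves release, because untransfected neighbours keep secreting. Your vector confers neomycin resistance, and you can exploit that without making stable lines. Wait one day after electroporation, then give nanobody and vector-control cultures 0.6 mg/ml G418 for one more. Wash, and assay matched numbers of living cells. Purity can approach ninety percent, making inhibition much easier to see. Only one laboratory's experience supports this shortcut, so count green cells with and without the drug before relying on it.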